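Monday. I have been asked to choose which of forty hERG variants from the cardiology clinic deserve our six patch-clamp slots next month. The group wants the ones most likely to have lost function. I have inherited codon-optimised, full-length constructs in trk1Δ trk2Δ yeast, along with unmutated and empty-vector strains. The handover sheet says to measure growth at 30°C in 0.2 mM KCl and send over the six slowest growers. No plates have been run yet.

My shortlist will only mean something if a working channel grows faster than a dead one. At 0.2 mM, neither should grow, and I would be picking six variants out of noise. That concentration suits efficient uptake proteins. hERG opens on depolarisation and is presumably mostly shut at the yeast's very negative potential, though that explanation is untested. It needs around 5–10 mM KCl, so my first job is to find where empty vector starts growing and select just beneath that.

First, I will prepare the actual inducing base at pH 6.0 with a potassium-free buffer, since ammonium, pH and stray potassium can move the threshold. The series will be 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl.

Second, I will pregrow the two controls at 100 mM, wash them thoroughly and start replicate wells at OD 0.05. I will read them for four to five days at room temperature, leaving 30°C until I have verified rescue there.

Third, I will fit the slope of ln(blank-corrected OD) against time and calculate hERG rate minus vector rate at every concentration. I want the largest reproducible difference with the vector still nearly flat. I am pencilling in 7.5 mM. If both stay flat but grow at 100 mM, I go up, and if both grow, I go down.

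Fourth, I will run all forty at the chosen concentration and at 100 mM, with both controls and a known inactive allele. Anything sickly at 100 mM gets flagged for toxicity or a bad culture.

Finally, I will shortlist the variants that are healthy at 100 mM but closest to vector under selection. Other labs have had mixed success, and discrimination among patient variants is unproven. Unless my inactive allele separates clearly from unmutated hERG, I will not send a ranking.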